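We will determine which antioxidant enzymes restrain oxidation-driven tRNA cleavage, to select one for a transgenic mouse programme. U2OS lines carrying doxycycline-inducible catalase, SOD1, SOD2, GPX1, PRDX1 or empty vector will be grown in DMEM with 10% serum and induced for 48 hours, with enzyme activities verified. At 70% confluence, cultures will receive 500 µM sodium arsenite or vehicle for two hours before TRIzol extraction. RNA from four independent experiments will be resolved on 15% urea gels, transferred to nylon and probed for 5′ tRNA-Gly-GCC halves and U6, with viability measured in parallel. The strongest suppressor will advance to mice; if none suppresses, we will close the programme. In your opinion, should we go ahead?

A band of 5′ tRNA halves reports cutting by nucleases such as angiogenin, whatever activated them. Arsenite at this dose should produce the band, but I need to ask whether it does so through the oxidants these enzymes remove. Trivalent arsenic binds protein thiols directly, disables enzymes including thioredoxin reductase, and arrests translation through HRI. Stalled translation and release of angiogenin from its inhibitor could promote cleavage without superoxide or peroxide being the limiting cause.

If that route dominates at 500 µM, all five lines could look like empty vector even though their enzymes protect well against oxidation-driven cleavage. None of them is an arsenite-clearing enzyme, and PRDX1 and GPX1 rely on thiol recycling that arsenite can impair. Verifying activity after induction does not resolve this. A flat result could therefore close the programme without its question having been tested.

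My other concerns are smaller. Dying cells can generate RNA fragments, but exposure is short and viability is measured. Northern blotting avoids the ligation problems caused by modified fragment ends, and the gel separates halves from intact tRNA. U6 should be stable over two hours, while the induced empty-vector line covers doxycycline effects.

I would go ahead only with two changes. First, base selection and closure on direct oxidant challenges, using hydrogen peroxide and a superoxide generator such as menadione at doses that produce halves in viable cells, with arsenite kept as the cleavage control. Second, confirm that induction actually lowers oxidation during those challenges, for example by following peroxiredoxin oxidation, so that a failure to suppress can be interpreted. I cannot say how much of arsenite's effect depends on oxidants here, but I am confident that it is too ambiguous to justify closing the programme alone.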